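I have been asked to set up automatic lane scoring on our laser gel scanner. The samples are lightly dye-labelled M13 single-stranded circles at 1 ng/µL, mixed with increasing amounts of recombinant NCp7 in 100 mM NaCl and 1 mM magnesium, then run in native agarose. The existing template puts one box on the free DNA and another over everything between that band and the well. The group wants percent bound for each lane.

I need a box ahead of free DNA too. Near saturation, NCp7 shrinks each loose circle enough to outweigh the added mass and lost charge, so the template would miss the main complex. Our DNA is about 3 µM in nucleotides, so I expect the fastest band at 0.3–0.4 µM protein, one per 8–10 nucleotides. I will report fast signal as compacted DNA, and score trailing smear and well signal separately as aggregates. To check, I will dilute both partners together, which should favour the fast band because fewer particles fuse.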